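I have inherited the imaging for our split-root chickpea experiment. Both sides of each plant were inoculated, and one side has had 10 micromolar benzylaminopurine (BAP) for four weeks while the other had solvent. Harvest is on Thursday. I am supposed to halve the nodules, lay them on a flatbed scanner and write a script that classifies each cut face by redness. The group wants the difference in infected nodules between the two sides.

Chickpea roots given this much BAP can make pseudonodules whose centres turn pink by three to four weeks with no rhizobia inside. My script would count these as infected, mainly on the treated side, and could conceal a reduction or suggest an increase. The pigment is unidentified, so I cannot treat redness as leghaemoglobin. Adding features will not rescue the script, since both structures can have peripheral vascular bundles and a broad shape only hints at a pseudonodule. I need to see infected cells.

First, I need references of matching age: uninoculated plants with BAP as negatives and inoculated plants with solvent as positives. Uninoculated solvent plants will reveal contamination. I can fix Thursday's harvest while these grow.

Second, I will count every structure on each side and section through the centres, however red they are. I will use the vibratome at 100 micrometres with 3% agarose. A razor is acceptable only if it separates my references.

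Third, I will stain in 0.05% toluidine blue at pH 4.4, working out the timing on the references. Large central cells filled with dark purple mean infected. If several sections show only smaller cells with clear interiors, the structure is uninfected, even with stained walls. Anything decayed is unscorable.

Fourth, if there are too many, I will sample randomly within each side of each plant. Infected nodules equal that side's total multiplied by its sample's infected fraction. The sides are different treatments, so they cannot share a fraction. Then I take the difference within each plant.

Finally, I will surface-sterilise about ten fresh pseudonodules from different plants in 1% sodium hypochlorite for five minutes, rinse, crush and plate them on rhizobial medium at 28°C, with true nodules as positive controls. Other bacteria may grow, so what matters is whether isolates nodulate sterile-grown chickpeas without cytokinin.

Evidence for pink pseudonodules is thin, and error rates on inoculated, treated roots are unknown, so I will compare my scans with the sections. My result will describe infection and will not establish nitrogen fixation.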